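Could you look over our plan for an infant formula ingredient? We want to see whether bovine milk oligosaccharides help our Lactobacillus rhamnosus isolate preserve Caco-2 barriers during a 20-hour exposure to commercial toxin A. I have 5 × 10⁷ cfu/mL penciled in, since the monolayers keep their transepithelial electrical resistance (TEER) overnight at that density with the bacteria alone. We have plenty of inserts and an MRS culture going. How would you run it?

Taking a high dose that the cells tolerate is customary, but it can hide the effect you want. Excess bacteria may lower TEER only when toxin is present. Joint protection can be strongest around 10⁵ cfu/mL and absent above 10⁷, so make the inoculum your main variable.

1. Wash the bacteria into assay medium, because carried-over MRS protects against toxin A by itself.
2. Find the amount of your toxin batch that leaves about 20% of baseline TEER at 20 hours.
3. Pick an oligosaccharide concentration that gives under 10% protection alone. Try 5 mg/mL first.
4. Prepare 10³, 10⁴, 10⁵, 10⁶, 10⁷ and 10⁸ cfu/mL, each with and without oligosaccharides. Bacteria alone may peak at a far higher dose, so you need both series. Add wells with oligosaccharides only, plain medium, and 20% MRS as the reference.
5. Read baseline TEER, put the treatments in direct contact with the cells, and add toxin to all these wells two hours later.
6. At readout, calculate R = final TEER/baseline TEER. Percent protection is 100 × (R_test − R_toxin)/(R_reference − R_toxin).
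7. At each inoculum, subtract both single-ingredient protections from that of the combination. Choose the largest excess, widen the series if it falls at either end, and confirm it on another day.
8. Record final counts, pH and epithelial viability. At the chosen dose, also challenge wells containing killed bacteria with oligosaccharides, live bacteria with lactose, and medium brought to the same pH with lactic acid. These should not protect.

Keep a protective dose even if its medium falls to about pH 5, and avoid extra buffer, which might weaken the effect. The 10⁵ figure comes mainly from one strain on T84 cells, so your Caco-2 curve has the final say. Some pairings will not protect at any dose.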